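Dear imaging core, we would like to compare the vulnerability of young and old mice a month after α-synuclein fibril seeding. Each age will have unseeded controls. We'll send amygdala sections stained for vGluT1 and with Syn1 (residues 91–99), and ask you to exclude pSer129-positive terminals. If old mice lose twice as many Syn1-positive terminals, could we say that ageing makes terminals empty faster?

Thanks for asking in advance. Your comparison rests on a single recognition site, and the groups may differ in how much surrounds it. When a site is obstructed, the signal falls even if the molecule stays put. Vaccine researchers meet this when a sugar shields one part of HIV's envelope protein, making an abundant protein look poorly expressed.

Syn1 recognises the border of the fibril core, which aggregation may bury. If old mice aggregate more, they could appear more depleted while retaining just as much protein. Excluding pSer129-positive terminals doesn't rule this out, so that result wouldn't establish faster emptying.

Please confirm the loss with a C-terminal antibody, such as Syn9027 (130–140). Send two adjacent series per animal, each carrying vGluT1 and one α-synuclein antibody. Put pSer129 on a third, since it could compete with the C-terminal reagent. We'll calculate intensity loss against age-matched controls for each antibody, and supply positive fractions as a secondary measure, because those disagree much more. Greater dimming in old mice with both antibodies would support your claim. An age difference with Syn1 alone should be described as possible masking.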